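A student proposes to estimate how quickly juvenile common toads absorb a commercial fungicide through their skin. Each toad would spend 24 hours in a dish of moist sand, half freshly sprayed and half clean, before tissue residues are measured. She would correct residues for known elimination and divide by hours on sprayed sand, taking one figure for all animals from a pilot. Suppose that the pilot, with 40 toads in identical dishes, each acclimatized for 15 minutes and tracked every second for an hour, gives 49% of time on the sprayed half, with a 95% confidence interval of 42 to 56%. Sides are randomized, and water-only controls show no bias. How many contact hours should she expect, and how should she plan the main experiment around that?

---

Her final number is a corrected residue divided by contact hours, so a toad that avoids the spray will look like a toad with less permeable skin. Multiplying 49% by 24 gives 11.8 hours, with an interval of about 10 to 13.4. That requires the observed hour to represent the other twenty-three.

A preference for one side of the dish is unlikely to mislead her, given the randomization and water controls. Poor sampling is also unconvincing, because forty toads tracked every second describe that hour well. But the confidence interval says nothing about later behaviour.

Could that behaviour differ? Fifteen minutes after handling, a toad may still be exploring or trying to escape, crossing both halves whatever is on them, which would give about 50%. From general knowledge of toads, I would expect it eventually to settle for long spells, pressing its absorbent pelvic skin against the sand, with activity changing between day and night. The choice of resting place would then dominate exposure, and irritation would have had time to develop. The pilot could therefore look just as it does even if the fungicide were strongly avoided later.

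If true contact were seven hours, dividing by twelve would understate uptake by about 40%. Long rests would also make individuals differ widely. Timing matters too, since fungicide absorbed early has longer to be eliminated. The final residues alone cannot separate any of this from slow absorption.

I would expect fewer than twelve hours on average. I am only moderately confident of that direction, since delayed avoidance is a risk rather than a finding, but I am confident that the pilot cannot supply the divisor.

She should drop the shared figure and film each toad for the full 24 hours of the main experiment, using infrared during darkness. She can then fit the uptake rate to each animal's residue and its own contact history, applying the known elimination rate along that timeline.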